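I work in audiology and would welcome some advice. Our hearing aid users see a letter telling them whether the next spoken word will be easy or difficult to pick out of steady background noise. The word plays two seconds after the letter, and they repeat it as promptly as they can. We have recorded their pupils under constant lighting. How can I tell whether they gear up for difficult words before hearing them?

Your best candidate is the speed at which the pupil widens as the word approaches. Listeners who know when it is due probably gear up only just beforehand. Because the pupil trails behind, its average size relative to the period before the letter may look alike in both conditions even while it is growing at different speeds.

Remove blink artefacts and line up the recordings on word onset. Plot everything averaged together, and mark where the last upswing starts, probably near −700 ms. Commit to an interval from there to +300 ms. Processing the word should barely have reached the pupil by then.

Within that interval, run a linear regression of pupil size on seconds for each listener's easy and difficult averages. Compare the time coefficients with a paired test. A higher coefficient before difficult words suggests anticipatory effort, especially if steeper rises go with prompter answers within a condition.

I would not assume these timings transfer perfectly to listening. Verify that the upswing is roughly straight, repeat with slightly moved boundaries, and report size alongside.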